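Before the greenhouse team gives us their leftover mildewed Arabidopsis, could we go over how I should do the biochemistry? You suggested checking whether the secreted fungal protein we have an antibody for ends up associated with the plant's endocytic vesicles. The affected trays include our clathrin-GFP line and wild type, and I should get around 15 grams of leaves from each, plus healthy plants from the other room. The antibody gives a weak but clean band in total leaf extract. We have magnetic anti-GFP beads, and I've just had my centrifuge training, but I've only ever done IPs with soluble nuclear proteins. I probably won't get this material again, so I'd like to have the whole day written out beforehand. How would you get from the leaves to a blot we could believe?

I'd capture intact vesicles from fresh leaves, without detergent. Rehearse on healthy plants first.

Process infected GFP, infected wild type, and healthy GFP mixed with infected wild type, which reveals binding after grinding. Use 7 g each and freeze the remainder.

In the morning, grind on ice in 20 ml of 100 mM MES, pH 6.5, 0.3 M sucrose, 1 mM EGTA, 0.5 mM MgCl2 and protease inhibitors. Filter through Miracloth, then clear at 1,000 g (10 minutes) and 10,000 g (15 minutes). Pellet at 30,000 g, then spin that supernatant at 100,000 g (one hour each).

Prioritise the 30,000 g pellet, where cargo is likelier to co-purify, probably because larger plant endocytic compartments retain clathrin. That's uncertain for mildew, so process both and compare eluates, since crude pellets can mislead.

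After lunch, gently resuspend each pellet separately in 1 ml, clear briefly and save 50 µl. Rotate cold with 30 µl beads for an hour, wash four times and elute in 30 µl hot sample buffer.

Blot inputs and eluates, using most for your fungal antibody and the rest for GFP and BiP. Enrichment over both controls without BiP supports association, although clathrin also coats TGN vesicles. A blank is inconclusive.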